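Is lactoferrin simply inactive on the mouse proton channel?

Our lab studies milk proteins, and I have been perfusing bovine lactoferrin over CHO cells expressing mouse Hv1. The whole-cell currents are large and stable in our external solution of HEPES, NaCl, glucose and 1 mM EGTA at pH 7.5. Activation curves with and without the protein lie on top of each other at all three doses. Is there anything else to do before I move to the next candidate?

Best answer: Retest it with the EGTA left out. External chelator can itself push Hv1 toward opening. With the human channel in HEK293T cells, expect a shift of around −40 mV, enough to hide an activator such as albumin entirely. The size varies between preparations, so you need to measure it for mouse Hv1 in CHO cells.

Prepare 100 mM HEPES, 100 mM NaCl and 10 mM glucose with no added divalent ions. Record in that solution, then with lactoferrin, with 1 mM EGTA, and with both, keeping everything at pH 7.5. Calculate conductance as current divided by the distance from the reversal potential, and compare the Boltzmann midpoints.

If each addition shifts the curve but the pair does no more than EGTA, your old solution was concealing a response. If lactoferrin does nothing in the plain solution either, moving on is reasonable.

A positive result could still mean that lactoferrin soaks up inhibitory trace zinc. Check whether it survives in the mouse equivalent of human H140A, which binds zinc weakly, and look for association by FRET before claiming direct action.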